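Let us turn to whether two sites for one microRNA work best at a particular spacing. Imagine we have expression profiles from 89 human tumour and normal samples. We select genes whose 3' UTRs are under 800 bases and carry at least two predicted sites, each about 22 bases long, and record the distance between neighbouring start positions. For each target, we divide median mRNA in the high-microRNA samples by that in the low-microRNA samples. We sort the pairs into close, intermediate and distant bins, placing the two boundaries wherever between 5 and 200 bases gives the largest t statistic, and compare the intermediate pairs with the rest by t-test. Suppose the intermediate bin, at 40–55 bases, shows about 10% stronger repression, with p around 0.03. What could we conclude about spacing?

The t-test was developed for independent observations in groups defined before the outcomes were seen, such as treated and untreated plots. Its p-value relies on that, whereas your groups are chosen precisely because they maximise t. Two boundaries anywhere between 5 and 200 bases give about 19,000 possible windows. They overlap heavily, but probably still amount to dozens of effectively independent tries or more.

How much searching would it take to undermine p = 0.03? Just two independent tries bring the chance of such a result to about 6%, and fifty bring it to nearly 80%. Your result is therefore about what we would expect if spacing had no effect at all. The 10% difference is inflated by the same selection, and a narrow window such as 40–55 bases is just where a few unusual targets can dominate. There is a physical reason for very close sites to behave differently, since they can overlap and compete, but that does not single out this window.

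Independence is also doubtful. A gene with several sites can contribute several distances with the same expression ratio, and targets of one microRNA share the same sample split. If a few genes or one microRNA family fill the window, the effective sample size could be much smaller than the pair count, making the p-value more optimistic still.

You could not conclude that there is an optimal spacing, or that it lies at 40–55 bases, although a real spacing effect remains possible. Shuffle spacings among genes, keeping each gene's sites together and stratifying by microRNA and site number, then repeat the entire boundary search on every shuffle. Compare your t with those maximum t values, and expect it to be nonsignificant. To pursue the window, fix it now and test it in independent data or in reporters that vary only the spacing.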